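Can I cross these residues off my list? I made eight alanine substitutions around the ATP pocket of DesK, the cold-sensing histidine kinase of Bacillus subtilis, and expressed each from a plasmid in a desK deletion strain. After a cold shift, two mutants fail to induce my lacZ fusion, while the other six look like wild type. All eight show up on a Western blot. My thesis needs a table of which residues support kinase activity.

Best answer: Crossing off those six could mean dismissing residues that the enzyme relies on heavily. A badly weakened kinase may still phosphorylate enough regulator to induce lacZ fully. Your blot only shows that the protein is there, and more cultures would reproduce the same plateau.

Purify the variants, starting with those six, together with wild type and a control whose phosphoaccepting histidine is changed to alanine. Incubate equal amounts with [γ-32P]ATP, sampling while wild-type labeling is still linear. Run SDS-PAGE, then measure label by autoradiography and protein by Coomassie staining. Plot background-subtracted label per protein against time, and divide each mutant's slope by the wild-type slope. Do this at least three times.

Pick a cutoff outside the scatter of your wild-type preparations. One half is a sensible, though arbitrary, start. A residue whose mutant falls below it is important even with normal lacZ, though you should check for aggregation by size exclusion. Write "unimportant under these conditions" only when both assays are normal, and "unresolved" when the confidence interval spans the cutoff.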